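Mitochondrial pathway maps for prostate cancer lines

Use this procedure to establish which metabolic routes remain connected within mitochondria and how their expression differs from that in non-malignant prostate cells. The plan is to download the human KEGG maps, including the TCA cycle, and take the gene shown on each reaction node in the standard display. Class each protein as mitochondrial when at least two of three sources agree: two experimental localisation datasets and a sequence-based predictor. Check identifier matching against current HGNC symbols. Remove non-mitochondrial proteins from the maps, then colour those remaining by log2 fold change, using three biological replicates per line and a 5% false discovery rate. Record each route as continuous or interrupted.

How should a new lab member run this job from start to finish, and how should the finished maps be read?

Let's start with what makes a node disappear. We remove it when the one gene printed on it fails our localisation vote. But a KEGG box often holds several genes, and the standard display labels it with just the first, without regard to compartment. So our readout responds to where the displayed protein lives, whereas we want to know whether any mitochondrial enzyme performs that reaction.

Could this change a verdict? It takes only one lost step, and the TCA cycle has obvious candidates. Cytosolic ACO1 shares its nodes with mitochondrial ACO2, MDH1 with MDH2, and IDH1 with IDH2. IDH3 offers a parallel route, but losing aconitase or malate dehydrogenase breaks the cycle. Accurate localisation and symbol matching cannot rescue a gene we never entered. We would draw the same gap whether the mitochondrial enzyme were abundant or absent. That is especially misleading in prostate, where normal secretory cells restrain aconitase activity and a false gap would look like real biology.

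We should also ask what we would see if a route were really shut down. It could still look continuous, because general localisation data and fold changes do not measure activity in these lines.

As written, then, the procedure will probably produce false interruptions, so we change the extraction step. We download the KGML files, expand every node to all its genes, match HGNC symbols, and apply the two-of-three vote to each protein. We keep a reaction if any isoenzyme is mitochondrial, checking required subunits for complexes. We confirm that the TCA cycle closes with ACO2 and MDH2 present, and review remaining gaps by hand. Then we colour each retained gene separately by log2 fold change against the non-malignant cells, marking those passing 5% FDR. We read continuous as annotated mitochondrial capacity, interrupted as a candidate gap, and colour as relative expression. Claims about flux need isotope tracing.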